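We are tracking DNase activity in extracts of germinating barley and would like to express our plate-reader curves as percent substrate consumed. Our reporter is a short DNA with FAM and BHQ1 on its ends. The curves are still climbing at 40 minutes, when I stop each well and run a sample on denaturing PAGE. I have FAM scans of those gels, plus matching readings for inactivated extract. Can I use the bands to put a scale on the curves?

Yes, but the gel needs its own calibration. A reporter that is dark in the well can be more than half as bright as its product after denaturing PAGE, because BHQ1 may lose most of its quenching there. Weighting the bands by the plate's fold increase, or by a FRET prediction, could shrink your curves severalfold. Chemical modification is the suspected cause, and the evidence is too limited to supply a number for your DNA.

1. Run equimolar uncut and fully cleaved reporter, making sure the labeled fragments stay on the gel. Image it unstained.
2. Subtract background and divide the cleaved standard's total signal by the uncut standard's signal to obtain f.
3. For each extract, sum the product bands as P and measure the intact band as S. The fraction consumed at 40 minutes is F = P/(P + f × S).
4. Subtract the inactivated-extract trace from each plate trace to get D(t), then plot 100 × F × D(t)/D(40). This avoids treating an unfinished reaction as complete.

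Check that equally loaded lanes give similar values of P + f × S, since lost fragments would also lower your estimate.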